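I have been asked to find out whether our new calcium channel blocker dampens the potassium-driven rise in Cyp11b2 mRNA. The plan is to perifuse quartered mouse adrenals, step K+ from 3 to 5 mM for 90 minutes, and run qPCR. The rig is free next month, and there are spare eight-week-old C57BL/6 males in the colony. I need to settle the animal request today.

Before anything else, I need a rise that the blocker could dampen. Those spare males are tempting, but their fragments are likely to stay flat under this stimulus, whereas female fragments roughly double the transcript. I will request females, provisionally six per treatment.

I will give them chow with less than 0.02% potassium overnight. That belongs to the working protocol, although its necessity is untested.

Each mouse can supply her own control, with one gland held at 3 mM throughout. Both glands get 30 minutes to settle and 60 minutes of blocker or vehicle, which continues while the test gland spends 90 minutes at 5 mM. I also want a 10 nM tacrolimus group, where induction should disappear.

Subtracting the control gland's reference-normalized Ct from the stimulated gland's gives me ΔΔCt, which I will compare between treatments. Fold change is 2^(−ΔΔCt).

I should run vehicle alone first and look for a ΔΔCt near −1. The evidence on males is thin, so if we need them later, I will try out stimuli with females running alongside.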